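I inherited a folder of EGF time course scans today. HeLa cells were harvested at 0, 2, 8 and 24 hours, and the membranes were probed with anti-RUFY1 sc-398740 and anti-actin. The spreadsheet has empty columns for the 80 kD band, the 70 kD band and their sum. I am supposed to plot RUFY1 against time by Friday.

Two bands can arise when an antibody binds both its target and something unrelated. With sc-398740 in HeLa, RUFY1 knockdown weakens the 80 kD band but spares the 70 kD one, despite its isoform-like size. Summing would therefore flatten my curve. I will take only the background-subtracted 80 kD signal, divide by actin, and express that relative to time zero. My axis will read "long-isoform RUFY1", since I cannot claim a total. Support for this is still thin, so I will confirm it with a knockdown lane.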